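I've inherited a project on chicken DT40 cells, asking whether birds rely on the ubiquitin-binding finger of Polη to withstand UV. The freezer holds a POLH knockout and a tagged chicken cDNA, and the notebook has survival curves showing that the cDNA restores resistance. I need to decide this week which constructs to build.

Most people would mutate one finger residue and compare survival. In human Polη, though, such mutants can accumulate poorly on chromatin and rescue far worse than a nuclear-targeted fingerless truncation, exaggerating the need for binding. Chicken may differ, so I'll build both, verify the truncation's folding and activity, and blot chromatin fractions before and after UV. If the point mutant loads and rescues worse, my approximate answer comes from comparing the truncation with full-length protein mutated in the PCNA-binding motif it loses. Mutating the remaining PCNA motifs in both will test redundancy.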